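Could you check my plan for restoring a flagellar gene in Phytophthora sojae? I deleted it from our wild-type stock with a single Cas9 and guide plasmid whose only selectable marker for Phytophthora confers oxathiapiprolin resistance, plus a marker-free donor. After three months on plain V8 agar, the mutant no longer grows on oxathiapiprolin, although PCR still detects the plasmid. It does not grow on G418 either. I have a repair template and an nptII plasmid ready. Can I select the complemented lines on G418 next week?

A hasty reading would mistake this for marker reuse and cost you weeks of unnecessary screening. You can go ahead with ordinary G418 selection.

Extra screening is needed when a recipient already carries nptII. If that copy is only partly silent, cells that took up no new plasmid can survive G418 and pass for transformants. Such a recipient must lose both resistance and detectable nptII transcript before use. Your first round used oxathiapiprolin and a marker-free donor, so there is no resident nptII. The plasmid you detect has no bearing on G418 selection, and you need neither further passages nor an nptII RT-PCR.

1. Check that the repair template has synonymous changes at the original guide sites. Cas9 and the guide may persist and could cut the restored gene.
2. Prepare protoplasts and introduce the complementing construct and nptII plasmid by your usual procedure.
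3. Select at your normal concentration, typically 50 μg/ml G418. Include the routine no-plasmid control, plated with and without drug. It should regenerate well without G418 and give no colonies with it. If colonies appear, check the drug and the plates.
4. Purify resistant colonies through single zoospores. If they swim poorly, plate diluted cysts to obtain individual colonies.
5. Genotype the purified lines across both junctions and check for any remaining deletion allele, because only some resistant lines will have the intended replacement.
6. Compare the restored transcript with wild type at the stage when the gene is normally expressed. Correct insertion does not guarantee expression, so do this before interpreting swimming behavior.

Use your first batch to size the rest of the screen. The number of colonies needed is the number of lines wanted divided by the product of the fraction correctly edited and the fraction of those that express the gene.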